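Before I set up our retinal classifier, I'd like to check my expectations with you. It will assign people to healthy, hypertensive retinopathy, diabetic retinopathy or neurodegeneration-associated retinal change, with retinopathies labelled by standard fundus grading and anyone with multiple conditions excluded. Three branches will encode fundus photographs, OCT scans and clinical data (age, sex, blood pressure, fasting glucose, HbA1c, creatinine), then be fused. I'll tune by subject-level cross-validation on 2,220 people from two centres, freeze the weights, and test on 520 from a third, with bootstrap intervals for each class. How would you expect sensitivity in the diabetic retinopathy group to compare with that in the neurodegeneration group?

The comparison depends on what each disease leaves in the retina at the moment of imaging. A capillary exposed to years of high glucose loses pericytes, bulges, leaks and bleeds. The resulting microaneurysms, haemorrhages and exudates are distinctive, and they persist far longer than any wait between blood sampling and photography. They also define the label, so essentially every diabetic case has evidence visible to the fundus branch. Fasting glucose can shift during a visit, but HbA1c reflects months of exposure.

A ganglion cell lost in neurodegeneration leaves only a slightly thinner layer. That change is stable too, but it is typically a few micrometres, overlaps with ageing and normal variation, and has no specific marker among the clinical inputs.

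One concern is that the model could recognise diabetes from HbA1c and glucose while learning little from the images. This is plausible, especially if the other groups contain few people with diabetes. However, it would raise diabetic retinopathy sensitivity and so reinforce the expected ordering. It matters for claims about what imaging contributes, which a clinical-only comparison would address.

The ordering could narrow or reverse if neurodegeneration were labelled by marked OCT thinning that the network could simply read back, while the diabetic cases were mostly very mild. Nothing stated indicates that combination, and even mild diabetic cases would have support from the blood results.

Sensitivity should therefore be higher for diabetic retinopathy than for neurodegeneration, with missed neurodegeneration cases mostly called healthy. Excluding people with multiple conditions will make both figures better than in routine practice. With roughly 130 test subjects per class, if balanced, each interval would span roughly four to seven percentage points either way, so a modest gap could have overlapping intervals.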